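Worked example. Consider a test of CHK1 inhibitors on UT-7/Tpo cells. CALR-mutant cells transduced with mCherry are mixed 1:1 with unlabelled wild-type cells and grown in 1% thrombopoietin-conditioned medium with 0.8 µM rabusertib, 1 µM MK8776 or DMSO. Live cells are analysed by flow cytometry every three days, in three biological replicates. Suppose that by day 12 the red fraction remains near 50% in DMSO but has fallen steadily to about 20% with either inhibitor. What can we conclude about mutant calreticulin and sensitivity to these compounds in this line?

The straightforward reading is that the mutant cells are more sensitive to both compounds. A fall from 50% to 20% takes the mutant-to-wild-type ratio from 1:1 to 1:4, a fourfold disadvantage accumulated over 12 days in shared medium.

Only the mutant cells carry mCherry, so could the label explain their decline? A growth cost from transduction, or gradual silencing of the reporter, would also lower the red fraction in DMSO, and there it stays at 50%. The label would have to be harmless in vehicle yet substantially sensitise cells to CHK1 inhibition, and there is little reason to expect that of a fluorescent protein. Agreement between two chemically distinct inhibitors also points to their shared target.

The reading therefore holds. In this line and at these doses, CALR-mutant cells are more sensitive than wild-type cells to rabusertib and MK8776, consistent with mutant calreticulin increasing dependence on CHK1. The assay measures their net disadvantage, which can include both slower division and more death.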